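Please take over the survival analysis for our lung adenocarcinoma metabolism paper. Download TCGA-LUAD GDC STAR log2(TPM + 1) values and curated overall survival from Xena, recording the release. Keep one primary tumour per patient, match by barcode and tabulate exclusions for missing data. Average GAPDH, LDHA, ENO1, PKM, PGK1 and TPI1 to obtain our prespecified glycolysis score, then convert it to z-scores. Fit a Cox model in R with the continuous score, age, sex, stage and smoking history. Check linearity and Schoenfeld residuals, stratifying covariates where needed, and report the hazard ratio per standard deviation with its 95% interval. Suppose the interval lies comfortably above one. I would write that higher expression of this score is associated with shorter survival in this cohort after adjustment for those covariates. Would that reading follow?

The proposed sentence claims an adjusted association within one cohort, so I am asking whether anything in the analysis could make that particular claim misleading. The score is prespecified and continuous, which removes the danger of choosing genes or cut points to suit the outcome. Keeping one primary tumour per patient avoids duplicated outcomes and stray normal tissue.

I wonder first whether averaging lets an abundant transcript such as GAPDH dominate. On the log scale, a gene's influence depends on its spread and its correlation with the others, rather than its baseline abundance. All six are well expressed, so the added one hardly matters. Converting the average to z-scores simply sets the unit of the hazard ratio.

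Next, bulk glycolytic expression can track proliferation, hypoxia and tumour purity, and transcript levels do not measure flux. Those points would undermine a claim that glycolysis in cancer cells causes death. They do not undermine a statement about this expression score after adjustment for named covariates. Likewise, overall survival includes deaths unrelated to cancer, but the sentence does not claim cancer-specific mortality.

Missing smoking or stage data could make the analysed patients somewhat unrepresentative, although the exclusion table will show how many were lost and why. Follow-up is short for many patients, but I would roughly expect 150 to 190 deaths, enough for this model. Curvature and changing hazards are already being checked. Stratifying on stage, if needed, still adjusts for it, and the residuals will show whether the score's hazard ratio should be understood as an average over follow-up.

None of these risks gives me a reason to alter the analysis, so I would go ahead as planned. If the interval lies comfortably above one and the planned diagnostics are satisfactory, I am confident the reading follows: higher expression of this score is associated with shorter survival in this cohort after adjustment for age, sex, stage and smoking history.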